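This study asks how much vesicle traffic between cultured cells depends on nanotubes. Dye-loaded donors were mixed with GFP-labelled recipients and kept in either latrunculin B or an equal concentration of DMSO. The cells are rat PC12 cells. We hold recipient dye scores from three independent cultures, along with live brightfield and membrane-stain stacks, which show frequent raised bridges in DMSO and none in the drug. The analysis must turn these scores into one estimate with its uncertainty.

Choice of baseline. Latrunculin is an unsuitable control when tubes survive it or multiply in it. That happens in Dictyostelium, where 50 µM cytochalasin D is the appropriate substitute. Our cells are mammalian, and their bridges disappear under latrunculin when viewed live without relying on an actin label. We will therefore use the latrunculin B arm as background in the ordinary way.

Calculation. For each dish, we will compute 100 × dye-positive recipients / all recipients, applying one threshold set on recipients cultured alone. Within each independent culture, we will subtract the latrunculin value from the DMSO value. We will present all three differences, their mean and a 95% confidence interval, treating the culture as the unit of replication.

Supporting measures. Tubes per 100 cells and the percentage of connected cells will accompany the estimate for both arms.

Interpretation. Actin disruption can also reduce uptake and movement, so the result will be described as latrunculin-sensitive transfer. Attributing it to bridges will require movies of vesicles travelling along them.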